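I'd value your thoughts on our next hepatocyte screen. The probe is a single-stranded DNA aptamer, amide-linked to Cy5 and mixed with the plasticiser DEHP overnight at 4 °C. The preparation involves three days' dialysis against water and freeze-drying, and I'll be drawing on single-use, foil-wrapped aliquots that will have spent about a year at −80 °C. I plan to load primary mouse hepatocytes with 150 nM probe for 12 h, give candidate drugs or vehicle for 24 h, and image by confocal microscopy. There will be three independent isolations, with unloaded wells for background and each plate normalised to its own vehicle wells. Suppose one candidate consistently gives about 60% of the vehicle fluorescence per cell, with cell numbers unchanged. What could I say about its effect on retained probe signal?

The year in storage is the first thing I considered, since Cy5 is vulnerable to light and oxidation, and DNA to nucleases. However, the amide link is stable, and single-use aliquots kept in foil at −80 °C should change little. Any loss during storage or freeze-drying is also shared by candidate and vehicle wells, so it cancels in your ratio. It would matter only if the signal fell close to background, which your unloaded wells will reveal.

Three days of dialysis could lose some DEHP to the membrane and vessel, because it is hydrophobic and only non-covalently bound. The aptamer and DEHP may also separate inside cells. That would matter greatly for a claim about DEHP clearance, but you are asking about probe signal, and all wells receive the same preparation. Because the drug is added after loading, it cannot have changed that initial uptake either.

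The candidate could also dim Cy5 directly. To remove 40% of the signal, it would need to absorb strongly in the far red, react with the dye or accumulate beside it at very high concentration. Most drugs do not, and Cy5 is largely insensitive to pH across the cellular range, so this is unlikely unless your compound is blue or notably reactive. Mixing it with the probe in a cell-free well would be an easy check in that case.

You could say that the candidate reproducibly lowers retained Cy5 probe signal per cell by about 40% relative to vehicle after 24 h, with background subtracted and imaging settings matched, and without reducing cell number. The age of the aliquots does not weaken that conclusion. Keep the wording at the level of probe signal, since the images do not distinguish export of intact aptamer from loss of labelled fragments, and a claim about DEHP itself would need chemical measurement.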